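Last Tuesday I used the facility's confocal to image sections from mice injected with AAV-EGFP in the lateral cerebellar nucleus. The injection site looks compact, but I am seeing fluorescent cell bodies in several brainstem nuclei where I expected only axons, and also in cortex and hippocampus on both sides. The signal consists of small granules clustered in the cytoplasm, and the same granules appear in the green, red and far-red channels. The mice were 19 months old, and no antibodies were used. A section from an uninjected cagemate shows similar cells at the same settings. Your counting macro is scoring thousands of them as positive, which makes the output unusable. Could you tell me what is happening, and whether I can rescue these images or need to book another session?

This is almost certainly lipofuscin, an autofluorescent pigment that accumulates in the lysosomes of aging neurons. Cytoplasmic granules visible in all three channels are typical at 19 months, and the uninjected cagemate shows that they do not come from the virus. You can probably rescue the images, provided the channels were saved separately and are not saturated.

EGFP should appear essentially only in green, so use red or far-red to identify the pigment. In Fiji, working on copies, threshold that channel, dilate the mask by a pixel or two, and exclude those pixels from the green image before counting. Mask the granules rather than whole cells, since real EGFP neurons will contain lipofuscin too. If masking breaks up axons, measure the green to red ratio of granules in the cagemate after background subtraction, scale the red image by that factor, and subtract it from green. A minimum object size will remove leftover specks.

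Tune this until the cagemate gives nearly zero counts, check that neurons at the injection site survive, and then apply the same settings throughout. Inspect any remaining brainstem cells by eye. Smooth, green-only filling of the soma and dendrites in the pontine nuclei or inferior olive could be real retrograde labeling, which some AAV serotypes produce. For the axons themselves, labeled area fraction is a better measure than object counts.

You only need another session if the granules are saturated, the extra channels are missing for some fields, or pigment obscures faint axons. In that case, treat spare sections with TrueBlack or 0.1% Sudan Black B in 70% ethanol, the latter for about 5 to 10 minutes, then rinse in PBS and use an aqueous mountant. Both can dim EGFP, so stain with anti-GFP first and avoid detergent after quenching. Try one injected and one cagemate section before treating the rest.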